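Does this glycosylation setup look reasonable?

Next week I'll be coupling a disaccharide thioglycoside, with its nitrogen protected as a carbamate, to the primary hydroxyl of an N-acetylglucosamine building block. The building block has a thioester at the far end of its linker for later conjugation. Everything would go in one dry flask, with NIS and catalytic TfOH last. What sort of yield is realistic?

Best answer: Expect very little that way. Activate the donor on its own with p-toluenesulfenyl chloride (p-TolSCl)/AgOTf, and about 70% is realistic. The order is essential, since that promoter also performs poorly when these partners are already mixed.

Cool the donor in dry dichloromethane over 4 Å sieves to −78 °C. Add three equivalents of AgOTf and, five minutes later, one of p-TolSCl. When TLC shows the donor has gone, slowly add 0.9 equivalent of acceptor. Warm to −20 °C over an hour, and quench with diisopropylethylamine once the acceptor is spent.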